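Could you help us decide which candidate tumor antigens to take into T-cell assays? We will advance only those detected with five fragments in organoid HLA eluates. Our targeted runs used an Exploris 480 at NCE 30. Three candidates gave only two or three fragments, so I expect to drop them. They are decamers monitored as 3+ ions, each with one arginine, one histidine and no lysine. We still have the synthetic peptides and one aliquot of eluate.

Keep them for now. Their charge exceeds their Arg, Lys and His count, so their best NCE may be in the mid-teens, roughly ten below their 2+ forms. Five specific fragments can already be abundant there, so don't stop in the twenties.

Infuse the synthetics and sweep NCE 4 to 42 by twos, averaging five randomized scans per setting. Excluding precursor-derived ions and fragments under three residues, maximize the fifth strongest fragment's absolute intensity. Record reference spectra at those energies, rerun your last aliquot, and then choose candidates.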